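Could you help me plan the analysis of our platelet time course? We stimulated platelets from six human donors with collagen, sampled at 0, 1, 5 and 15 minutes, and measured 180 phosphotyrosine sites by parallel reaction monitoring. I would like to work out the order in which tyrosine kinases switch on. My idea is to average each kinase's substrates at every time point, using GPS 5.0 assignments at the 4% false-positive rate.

Test that cutoff first, because kinases averaged over the same sites will appear to switch on together. GPS 5.0 tyrosine sets overlap more at 4% than at 15%, and the sharing extends across families. Targeted acquisition inherits this from the predictions.

1. Export unfiltered scores for one human reference proteome and retain the known phosphotyrosines.
2. Make substrate lists at 15%, 9% and 4%. For every pair, calculate J = shared sites / sites in either list.
3. Tally the kinases having any J of roughly 0.5 or more. Take the cutoff with the lowest tally that covers your panel adequately. This is the main decision, and I would expect 15%.
4. Repeat the calculation on your 180 sites, since a small panel may omit the distinguishing ones.
5. Bin the reference sites by number of database listings. Compare kinases per site at 4% between neighbouring bins with Kolmogorov-Smirnov tests. An upward trend suggests study bias, without proving that it causes the overlap.
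6. Plot one curve for each strongly overlapping group, and confirm important timings independently, since separable predictions need not be accurate.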